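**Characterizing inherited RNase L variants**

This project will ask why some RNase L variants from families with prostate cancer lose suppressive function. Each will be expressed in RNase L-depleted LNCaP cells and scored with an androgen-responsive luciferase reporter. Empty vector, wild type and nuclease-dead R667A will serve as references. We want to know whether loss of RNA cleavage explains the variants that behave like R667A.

1. **Add Y312A to the references.** Resembling R667A doesn't establish why a variant fails. R667A cannot restore suppression of androgen signaling, but this activator-contact mutant can, although neither shows rRNA cleavage in stimulated HeLa cells. Don't substitute K240/274N, which fails to rescue.

2. **Measure protein and cleavage in the LNCaP cells themselves.** Poor expression can mimic lost function. Y312A is also the lone example of such rescue and could still cut weakly here. If it does, choose another variant.

3. **Include residues 1–335.** This fragment keeps the ankyrin repeats, lacks the nuclease domain, and suppresses signaling when overexpressed beside endogenous RNase L. The shorter E265X doesn't rescue, so a truncation's failure can't simply be blamed on lost cleavage.

4. **Repeat the fragment test in a knockout.** This excludes assistance from native enzyme.

If the differently disabled mutants all fail, keep lost catalysis as a provisional explanation. If a mutant rescues with no detectable cleavage and the fragment rescues the knockout, treat cleavage as unnecessary for this readout and look for other defects in the inherited variants.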